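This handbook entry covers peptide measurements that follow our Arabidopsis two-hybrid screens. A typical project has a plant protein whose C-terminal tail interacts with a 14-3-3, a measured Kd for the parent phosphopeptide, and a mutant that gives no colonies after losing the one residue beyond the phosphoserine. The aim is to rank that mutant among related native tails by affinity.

1. Predict the mutant's Kd as 3 to 25 times its own parent's. Absent colonies do not establish absent binding, because yeast must phosphorylate the tail and the deletion can impair that as well. The multiplier comes from very few channel tails, so treat it as a guess for plants.

2. Titrate 10 nM labelled synthetic phosphopeptide with 14-3-3 from 1 nM to 100 µM, since synthesis bypasses the kinase. Include unphosphorylated peptide and several isoforms, because a weak isoform may miss binding. Fit signal = baseline + amplitude × P/(Kd + P), where P is the protein concentration.

3. Measure the phosphorylated fraction, f, in the yeast using phosphate-affinity gels with phosphatase-treated and serine-to-alanine controls. Occupancy is about f × P/(Kd + P), so two moderate defects can together prevent growth.

4. If the kinase is known, compare the tails in a brief reaction, because long incubations let poor substrates catch up.

5. Rank all tails by Kd values from one method. Native tails vary widely, so an inactive truncation can bind more tightly than a functional relative.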